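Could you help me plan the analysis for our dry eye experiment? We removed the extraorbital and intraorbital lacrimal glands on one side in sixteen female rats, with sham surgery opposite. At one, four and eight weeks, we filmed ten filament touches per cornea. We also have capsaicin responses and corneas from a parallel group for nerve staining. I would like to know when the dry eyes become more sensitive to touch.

Split every touch at the frame where the filament leaves the cornea. At one week, dry eyes may blink less than sham during pressure but frequently on removal, so counting everything together could date hypersensitivity too early.

1. Have a blinded scorer log closures starting between contact and removal as pressure blinks, including those that push the filament off.
2. Log new closures just after removal as release blinks. Pilot a half-second limit, shortening it if unstimulated windows of that length often contain blinks.
3. Divide touches with a pressure blink by valid touches and multiply by 100. This is your sensitivity score, and sham eyes should sit near half.
4. At each visit, also give the percentage with only a release blink and the total of the two.

Where sensitivity drops but the total climbs, describe reduced pressure responses with increased release blinking. Compare this with epithelial nerve density, remembering that any link is correlational. Capsaicin cannot validate the score, because that response can rise while pressure responses fall. The evidence is narrow and from males, so let your videos establish whether females follow it.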